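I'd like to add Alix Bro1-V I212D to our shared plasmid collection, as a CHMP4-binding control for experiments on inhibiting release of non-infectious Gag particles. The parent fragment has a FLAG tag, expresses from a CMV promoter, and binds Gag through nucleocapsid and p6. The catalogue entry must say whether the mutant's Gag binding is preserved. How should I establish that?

Your entry would describe two attachments with one word. When either of two processes can generate a signal, a test of that signal can miss the failure of one. Fly neurons expressing the channel NaChBac, for instance, can give normal axonal calcium responses while hardly spiking, probably because calcium has another way in.

For you, the reassuring signal would be co-precipitation with full-length Gag, which p6 sustains. You'd write "preserved", and every borrower would take the mutant's phenotype as proof of a role for CHMP4.

Bro1-V I212D is in fact known to bind full-length Gag while failing to bind detectably without p6. Run the deposited construct and its parent against three targets: intact Gag, a p6 deletion and a nucleocapsid deletion. Don't borrow results from isolated Bro1, which tolerates this mutation differently. List each contact separately and, once you've confirmed the pattern, add: "Disrupts both CHMP4 and nucleocapsid binding. Loss of inhibition may reflect either or both."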